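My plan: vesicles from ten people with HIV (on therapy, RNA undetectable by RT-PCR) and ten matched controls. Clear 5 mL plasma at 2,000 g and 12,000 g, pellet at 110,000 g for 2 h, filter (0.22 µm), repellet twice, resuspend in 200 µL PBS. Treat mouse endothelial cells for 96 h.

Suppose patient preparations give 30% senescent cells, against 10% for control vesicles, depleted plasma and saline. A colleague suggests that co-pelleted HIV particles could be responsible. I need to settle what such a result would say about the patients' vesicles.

Ultracentrifugation collects particles by size and density, and HIV, at about 120 nm, would pass the filter and pellet with the vesicles. What matters is how much virus there is to collect. Undetectable RNA means fewer than roughly 20–50 copies/mL. At two copies per virion, 5 mL holds at most about 50–125 virions before losses, against something like a billion or more vesicles. Even a whole preparation added to 10,000 cells would supply only around one virion per hundred cells, whereas an extra twenty per hundred become senescent. Nor could the virus multiply over 96 h, since mouse endothelial cells lack the human receptors it needs and do not support its replication.

Co-pelleted virions therefore cannot plausibly explain the effect. With control vesicles, depleted plasma and saline all at 10%, a rise to 30% that is consistent across donors would mean that the patients' vesicle fraction induces senescence in these cells, tripling it, while the same fraction from an equal volume of control plasma does not.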